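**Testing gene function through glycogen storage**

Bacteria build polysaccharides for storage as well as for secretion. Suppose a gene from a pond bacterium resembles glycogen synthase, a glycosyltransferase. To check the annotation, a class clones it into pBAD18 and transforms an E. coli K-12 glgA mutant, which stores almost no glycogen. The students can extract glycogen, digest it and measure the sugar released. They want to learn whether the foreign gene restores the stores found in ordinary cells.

A single induced culture cannot reliably exclude the gene. In exopolysaccharide synthesis, leakage from pBAD18 can supply sufficient transferase, whereas standard induction can reproduce the mutant defect. That evidence is limited and may not extend to glycogen, so test the possibility directly.

Prepare mutant and wild-type cells with the insert and with vector alone. Although glycogen media commonly contain glucose, substitute glycerol to preserve basal expression, and verify that the wild type still accumulates glycogen. From uninduced precultures, grow each strain without arabinose, with 0.2%, and ideally at several doses between. Monitor growth, sample at a comparable phase, and normalize glycogen to cell density.

At each dose, subtract the vector-only mutant's value from both the insert-bearing mutant's and the vector-only wild type's. Divide the first difference by the second and multiply by 100.

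Begin with the uninduced result, since reproducible recovery there demonstrates complementation. Discount failures at doses where the insert reduces wild-type storage or growth. Otherwise, increase induction only as far as needed. Before rejecting the annotation, try one copy under native glgA control.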